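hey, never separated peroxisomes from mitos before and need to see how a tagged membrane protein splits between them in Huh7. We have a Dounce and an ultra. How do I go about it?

Use differential spins followed by an iodixanol (OptiPrep) gradient, since pelleting alone won't separate them cleanly. Keep everything cold.

1. Harvest four to six 15 cm dishes into 2 to 3 mL of 250 mM sucrose, 10 mM HEPES pH 7.4, 1 mM EDTA and protease inhibitors.
2. Dounce with the tight pestle until about 80% of cells take up trypan blue, checking every ten strokes. Peroxisomes are fragile.
3. Spin at 1,000 g for ten minutes, then spin the supernatant at 20,000 g for 20 minutes to collect both organelles.
4. Gently resuspend in 0.5 to 1 mL and layer onto a continuous 15 to 40% iodixanol gradient in the same buffer.
5. Spin at 100,000 g for two to three hours in a swinging bucket, with slow braking.
6. Collect 12 to 15 fractions. Peroxisomes should run denser than mitochondria.
7. Blot equal volumes for your tag, PMP70 or PEX14, TOM20, SDHA and calnexin, alongside the input and saved spin fractions.

Do a markers-only pilot and adjust the gradient if the peaks overlap. Don't rely on catalase alone, because it leaks. Keep expression low to limit mistargeting, and cross-check by staining for your tag with PMP70 and TOM20, which may be enough if you only need a rough split.

If your tag stains on organelles but appears in the 20,000 g supernatant without the membrane markers, it may have detached after lysis, possibly pulled out by the ATPase p97. Try 10 µM of its inhibitor NMS-873 in the homogenization buffer, alongside a vehicle control.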